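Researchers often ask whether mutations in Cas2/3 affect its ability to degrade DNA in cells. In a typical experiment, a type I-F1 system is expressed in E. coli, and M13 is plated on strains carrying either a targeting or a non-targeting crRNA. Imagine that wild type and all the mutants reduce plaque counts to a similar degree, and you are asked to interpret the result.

**1. Does equal protection show that the mutants are active?**

No. Cascade can suppress M13 through binding alone, so the entire signal may be independent of Cas2/3. Changing the crRNA abolishes both recognition and degradation and cannot distinguish them. Until you have tested targeting Cascade without Cas2/3, say only that plaques fell and degradation is untested. The evidence for this behaviour comes from a single system, so check your own.

**2. Which experiment would separate active from inactive mutants?**

Challenge each strain by transformation with a multicopy plasmid carrying a fully matched protospacer and PAM, using a non-target plasmid in parallel. Count colonies from serial dilutions on plates that induce expression and select for all plasmids. Express both yields per microgram, and divide the non-target yield by the target yield. Perform the experiment independently at least three times.

**3. Does any ratio above one indicate Cas2/3 activity?**

No. Cascade partly interferes with plasmids as well, so a mutant earns credit only for exceeding the Cascade-only ratio. Make sure that wild type exceeds that ratio well beyond replicate scatter, and confirm degradation biochemically.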